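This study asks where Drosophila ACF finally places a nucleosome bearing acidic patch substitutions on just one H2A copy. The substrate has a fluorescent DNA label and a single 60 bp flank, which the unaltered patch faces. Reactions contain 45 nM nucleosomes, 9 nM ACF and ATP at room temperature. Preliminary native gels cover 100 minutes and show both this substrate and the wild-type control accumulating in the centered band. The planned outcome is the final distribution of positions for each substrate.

We will follow reactions for 90 hours, alongside reactions containing 100 nM ACF, before assigning any final position. Samples will be taken at 0, 1, 4, 16 and 60 minutes and 4, 17, 48 and 90 hours, with additional 15- and 30-second points for excess enzyme.

The preliminary window could capture only an intermediate, because ACF should drive the asymmetric particle through the center toward the far end. Occupancy by ACF dimers cannot exceed 9/(2 × 45), or one tenth, and onward movement may need days. That estimate is qualitative, and even 90 hours may not ensure completion.

Centered, end-positioned and free DNA signals will be divided by lane totals. Wild-type and no-ATP controls will run throughout, and ATP-dependent free DNA or hexasomes will count as possible products.

An endpoint will require agreement between late samples several-fold apart, such as 17 and 90 hours, and resemblance to the excess-enzyme result. Otherwise, we will state direction only. Stalled reactions will receive fresh ATP or ACF in separate aliquots. Histone-DNA cross-linking will establish which end is occupied.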